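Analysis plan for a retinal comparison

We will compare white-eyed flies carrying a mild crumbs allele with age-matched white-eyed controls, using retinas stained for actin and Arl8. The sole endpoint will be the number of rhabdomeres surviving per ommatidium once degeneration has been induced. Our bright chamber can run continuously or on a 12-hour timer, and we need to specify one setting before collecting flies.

Dark nights would be necessary if we were comparing early Arl8 cluster size and brightness, because continuous bright light produces clusters in controls and masks that difference. Our endpoint, however, is rhabdomere survival, and Arl8 clusters in controls do not enter that count. Constant bright light is the appropriate way to induce degeneration in this mutant.

We will therefore run the chamber continuously, expose both genotypes side by side, count rhabdomeres blind in the actin channel, and compare genotypes using one mean per fly.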